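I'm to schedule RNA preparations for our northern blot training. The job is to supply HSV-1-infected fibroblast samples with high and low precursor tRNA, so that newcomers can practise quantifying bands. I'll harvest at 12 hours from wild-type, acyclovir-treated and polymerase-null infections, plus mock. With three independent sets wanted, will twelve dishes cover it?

The count depends on whether those conditions suffice, and both low samples rely on stopping one enzyme. Matching results from a shared mechanism can lend false weight to an explanation. Several cargoes freed from the same tether, for instance, might all suggest slow cellular export when only release is slow. Here, both blocks also reduce viral RNA, which is possibly why they prevent a tRNA rise that doesn't need replication.

That may well happen in my dishes. But it misleads only someone inferring why the band is faint, and I just need faint and strong bands for measuring practice. Either explanation supplies them, so no ICP4 mutant or spike-in sequencing is called for. I'll book twelve dishes, four on each of three days.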